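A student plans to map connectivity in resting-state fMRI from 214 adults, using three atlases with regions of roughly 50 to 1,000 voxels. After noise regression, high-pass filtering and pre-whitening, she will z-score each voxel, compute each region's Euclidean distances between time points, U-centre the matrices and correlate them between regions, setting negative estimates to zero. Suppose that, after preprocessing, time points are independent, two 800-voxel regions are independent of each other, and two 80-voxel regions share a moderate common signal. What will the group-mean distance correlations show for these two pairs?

The first thing we should check is region size. With 800 voxels, distances between time points become nearly uniform, while each point's distance to itself stays zero. Ordinary double-centring leaves that shared diagonal pattern in both matrices, so independent large regions can appear strongly connected. That could easily reverse the ranking of our pairs.

But she uses U-centring, which excludes the diagonal and makes the distance covariance estimate unbiased. With independent time points and independent regions, every pairing of the time points is equally likely, so the correlation averages zero whatever the voxel count. Filtering and regression could undermine this by imposing shared temporal structure, but we are given independence after preprocessing. Z-scoring treats all time points alike and acts within each voxel, so it doesn't link the regions either.

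That leaves the innocent-looking step of setting negatives to zero. It turns noise around zero into a positive mean, which averaging 214 people won't remove. How big is it? With T time points, the null standard deviation is roughly 1.4/T, and clipping leaves a mean of about 0.4 times that. For an illustrative 200 time points, we get roughly 0.003, or about 0.03 to 0.04 if she takes each estimate's square root. This floor depends mainly on scan length and hardly on region size. It would compete with a very weak signal, but a moderate one shared across 80 voxels should sit well above it.

So we expect the independent 800-voxel pair to have a group mean close to zero, with a small positive offset from clipping, and the 80-voxel pair to have a clearly higher, positive mean. The method will rank them correctly. If she tests for a connection, she should use the unclipped estimates or a permutation null, since that small offset would itself differ significantly from zero.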